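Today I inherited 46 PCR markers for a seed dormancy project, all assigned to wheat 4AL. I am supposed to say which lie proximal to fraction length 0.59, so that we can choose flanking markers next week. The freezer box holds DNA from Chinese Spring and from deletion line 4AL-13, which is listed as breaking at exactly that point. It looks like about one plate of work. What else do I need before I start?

A nominally terminal deletion can retain a distal fragment that banding misses, and 4AL-13 is known to carry one. Some of my positives could therefore be subtelomeric, however often I repeat them.

I'll add 4AL-5, broken just beyond the boundary, and 4AL-4, broken farther out. Only markers present in all three get called proximal. Any present in 4AL-13 but missing from the others I'll retest and place using those others. I'll also let the marker patterns establish each line's content and the breakpoint order, since the listed values could mislead me on both.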